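A hearing researcher might assume that the most strongly driven part of the cochlea gives the largest electrical signal. Yet neighbouring sensory cells there respond out of phase, so their currents mostly cancel at the electrode.

A cell biologist can be similarly misled by whole-cell assays of the signalling protein Rho. In vessel-lining cells, strong inhibition at the bottom membrane disappears amid active Rho elsewhere. Both readings understate local events by merging unlike contributions.

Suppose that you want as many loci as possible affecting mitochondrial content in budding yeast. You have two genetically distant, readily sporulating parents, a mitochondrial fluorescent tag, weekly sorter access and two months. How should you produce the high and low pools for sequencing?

Look for what gets merged here, since that is where effects can shrink.

| Case | Total observed | Parts within it |
|---|---|---|
| Cochlea | Electrode signal | Opposing currents |
| Cell | Active Rho | Inhibited and unaffected pools |
| Cross | Enrichment of a segment | Linked raising and lowering alleles |

The cochlea is the closer match, because alleles can subtract as well as dilute. Sorting straight after one meiosis could therefore make the trait look simpler than it is.

Extra unselected meioses can bring more loci into view, probably by uncoupling those alleles. Further sorts mainly boost what recombination has uncovered, so they take second priority. After the first sporulation, randomly mate and sporulate large populations twice more, then collect about 100,000 haploids from each size-corrected 5% tail. Findings differ among laboratories, so verify the gain against identically sorted first-generation spores.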